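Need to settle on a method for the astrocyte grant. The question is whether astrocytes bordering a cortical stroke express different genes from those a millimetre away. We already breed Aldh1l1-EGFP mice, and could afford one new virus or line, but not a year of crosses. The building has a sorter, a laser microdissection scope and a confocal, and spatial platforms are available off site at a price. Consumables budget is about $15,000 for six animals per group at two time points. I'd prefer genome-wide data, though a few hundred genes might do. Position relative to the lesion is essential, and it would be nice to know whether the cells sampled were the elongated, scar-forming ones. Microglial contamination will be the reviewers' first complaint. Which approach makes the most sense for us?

I would use imaging-based spatial transcriptomics, such as Xenium or MERSCOPE, with a few hundred genes. It gives each cell's distance from the lesion and lets you identify and exclude microglia, without a new line or virus. Add GFAP and Iba1 staining on the same sections, where the platform allows, to identify elongated scar-forming astrocytes.

Cost is the constraint, so get a quote first. At several thousand dollars per slide plus custom probes, you can probably afford two or three slides. Trim sections to the lesion and about 1.5 mm of surrounding cortex, fit eight to twelve per slide, and mix groups across slides.

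Include reactive astrocyte genes chosen from published stroke datasets, along with C1qa, Csf1r and other myeloid markers. Overlapping processes still cause some misassigned transcripts, so confirm that hits survive nucleus-only segmentation. Treat the animal as the replicate, and validate key genes by RNAscope on your confocal.

If the quote is too high or genome-wide discovery becomes essential, microdissect pools of EGFP-positive cells from each zone for low-input RNA-seq, and expect some microglial RNA. EGFP leaks from thawed, unfixed sections, so pilot embedding fresh and keeping sections frozen until rapid ethanol and xylene dehydration, which can preserve labelled somata. Light fixation is the fallback. To select by shape, consider sparse viral labelling with a transmembrane fusion such as ChR2-YFP, which resists leakage. Pilot that too, since it is untested in scar astrocytes and the channel could affect transcripts. Sorting gives cleaner cells, but loses morphology and fine position and recovers scar astrocytes poorly.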